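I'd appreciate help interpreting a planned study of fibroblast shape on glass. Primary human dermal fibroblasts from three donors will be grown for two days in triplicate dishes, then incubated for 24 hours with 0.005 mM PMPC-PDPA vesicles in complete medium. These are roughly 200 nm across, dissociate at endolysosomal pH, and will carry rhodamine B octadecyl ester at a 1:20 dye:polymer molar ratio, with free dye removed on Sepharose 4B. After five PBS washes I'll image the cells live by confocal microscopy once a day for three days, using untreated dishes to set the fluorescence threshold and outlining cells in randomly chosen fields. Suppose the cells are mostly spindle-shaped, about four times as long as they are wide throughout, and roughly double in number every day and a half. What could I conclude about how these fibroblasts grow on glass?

If I imagine this study giving the wrong answer, I look first at the labelling, because the untreated dishes only set a fluorescence threshold and would not reveal harm to the labelled cells. Could the dye, or its escape from endosomes, injure them? The dye is at most 0.25 μM, a modest dose, and the polymer's phosphorylcholine surface is generally well tolerated. Damage large enough to change the conclusion should produce rounding, detachment or stalled division. Instead, the cells keep their shape and double about every 36 hours, which is ordinary for primary dermal fibroblasts. I can't exclude a slight slowing, but substantial toxicity fits poorly.

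I also wonder whether the outlines could mislead. Division will dilute the dye roughly two- to fourfold during imaging, so thin cell edges or dim cells might fall below the threshold. That could trim the measured dimensions, but it would hardly turn a broad cell into a fourfold elongated spindle. Progressive signal loss should also make the ratio drift, whereas it stays steady, and missing dim cells would tend to understate growth that already looks healthy.

I would therefore take the result at face value. In complete medium on glass, fibroblasts from these three donors attach, maintain their typical spindle shape with a length-to-width ratio near four, and proliferate with a doubling time of roughly a day and a half over the period observed. That is normal fibroblast behaviour, and it very likely describes the unlabelled cells too.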